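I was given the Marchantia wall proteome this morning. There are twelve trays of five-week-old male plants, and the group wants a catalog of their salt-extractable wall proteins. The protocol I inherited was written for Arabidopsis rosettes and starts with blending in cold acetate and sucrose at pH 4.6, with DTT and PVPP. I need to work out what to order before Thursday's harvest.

I need TCEP. With DTT as the only reductant, these thalli can give almost black extracts, although their total phenolics resemble those of easy plants. Acid probably disables most of the DTT, while TCEP keeps reducing. I can't count on gel filtration later, because the color stays with the sample.

I'll have 10 mM TCEP, 20 mM DTT and 1% PVPP freshly mixed, with the pH brought back to 4.6, before the blender starts. That dose hasn't been optimized, so I'll try one batch first and look for a tan extract with crisp bands.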